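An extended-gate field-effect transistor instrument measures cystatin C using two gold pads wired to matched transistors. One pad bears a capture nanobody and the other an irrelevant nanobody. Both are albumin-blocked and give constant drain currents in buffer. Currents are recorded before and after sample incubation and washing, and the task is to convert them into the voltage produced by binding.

For small changes, ΔI = gₘΔV, so dividing by transconductance gives each pad's effective voltage shift. Let B represent binding, D shared drift, and P the shift left by protein contact:

ΔV(sensor) = B + D + Pₛ

ΔV(control) = D + P꜀

Difference = B + Pₛ − P꜀

Subtraction recovers B only when the P terms match, yet different nanobody surfaces can shift in opposite directions despite albumin blocking. Buffer blanks never excite these terms, and mass measurements miss them because the proteins rinse away. With B around ten millivolts, a few millivolts matter.

We must therefore suppress P physically. **Hold both pads overnight in 10 nM lysozyme in 1× PBS at 4 °C.** Wash with PBS, equilibrate for 15 minutes in room-temperature sample buffer, then wash and zero in 0.001× PBS. Read likewise after each 15-minute sample incubation at physiological ionic strength.

This treatment is empirical and little tested, so verify each term. Analyte and blank matrix should leave the control still, unrelated proteins should leave the sensor still, and B should survive.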